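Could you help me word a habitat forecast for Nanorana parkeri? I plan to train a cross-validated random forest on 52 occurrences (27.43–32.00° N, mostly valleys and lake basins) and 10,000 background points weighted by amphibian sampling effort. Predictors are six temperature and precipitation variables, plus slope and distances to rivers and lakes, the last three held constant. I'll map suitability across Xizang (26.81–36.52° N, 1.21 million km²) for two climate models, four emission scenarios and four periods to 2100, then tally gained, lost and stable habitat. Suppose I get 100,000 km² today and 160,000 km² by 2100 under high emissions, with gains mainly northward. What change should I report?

Your records stop roughly 500 km short of the map's northern edge, and effort-weighted background probably covers the north thinly. Some northern cells may warm into familiar conditions, but high emissions by 2100 will probably also create unsampled temperature and precipitation combinations. There, a random forest simply reuses scores from the edge of its training data, which cross-validation cannot verify. This could affect much of your gain, so map environmental novelty for each projection and tally gains, losses and stable habitat separately inside and outside sampled conditions.

Report the change within sampled conditions, with its range across climate models, as your main result. Present the additional 60,000 km² (60%) only as a projection of potential suitability that includes extrapolation.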